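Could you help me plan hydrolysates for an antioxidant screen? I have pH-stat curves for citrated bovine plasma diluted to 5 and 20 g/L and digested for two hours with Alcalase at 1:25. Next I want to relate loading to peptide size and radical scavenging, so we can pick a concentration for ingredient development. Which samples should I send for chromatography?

Make new digests first. Small plasma solutes can lower measured cleavage by about a third even at 5 g/L, and more at 20, confounding your peptide comparison.

Dialyse cold against distilled water (14 kDa) until the bath holds near 1 µS/cm. Measure protein again, then prepare and dose both loadings. Include untreated partners, since this effect is documented for only one plasma source. Stop the dialysed reactions at the same degree of hydrolysis and send those for sizing and screening. If production will use untreated plasma, screen its digests too.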